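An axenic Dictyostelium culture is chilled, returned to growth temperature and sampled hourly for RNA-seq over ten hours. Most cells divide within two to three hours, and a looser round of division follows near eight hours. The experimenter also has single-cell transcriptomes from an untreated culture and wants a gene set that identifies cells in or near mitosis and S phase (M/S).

Question 1. The sharpest division is also the first one after chilling. Why does that matter?

Answer. It poorly reproduces the M/S program of unperturbed cells, possibly because of the shock. Transcripts also peak before visible division. Growth genes are already peaking at 3 hours, whereas normal M/S markers mostly peak at 5–7 hours. Treating 2–4 hours as M/S and 6–8 hours as G2 can therefore reverse the signature.

Question 2. How should the gene set be built?

Answer. Provisionally compare 5–7 hours, the run-up to the second division, with 3 hours, omitting 0–2 hours. Then take these steps.

1. Convert each adequately detected gene to percentages of its normalized expression summed over time.
2. Retain genes whose maximum lies more than 1.5 median absolute deviations above their median, and group them by peak hour.
3. Cluster the untreated cells independently. Take markers with AUC above 0.8 for a cytokinesis cluster and a translation and oxidative phosphorylation cluster.
4. Settle the windows by hypergeometric tests of each marker set against each hourly group, with genes measured in both datasets as background. Annotation is insufficient, because the 1-hour group also looks mitotic.
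5. Keep genes that peak in the M/S window and are significantly higher there than in the reference.

Question 3. How should the result be checked and interpreted?

Answer. The score should climb before the second division and then drop, without ribosomal genes dominating. Roughly 30% of cells may score highly, probably including late-G2 cells, and apparently stalled, glucose-deprived cells can score highly too. The timings rest on thin evidence, and the contrast has not been benchmarked. Check it with a PCNA reporter, since the clusters cannot validate windows they helped choose, and derive new windows for other strains, media or synchronization methods.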